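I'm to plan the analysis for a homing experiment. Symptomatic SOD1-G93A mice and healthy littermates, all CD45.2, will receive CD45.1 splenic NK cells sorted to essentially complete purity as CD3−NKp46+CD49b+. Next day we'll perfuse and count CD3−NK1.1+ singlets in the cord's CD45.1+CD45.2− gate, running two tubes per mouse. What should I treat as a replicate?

Replication is only useful if I'm counting the right cells, and this gate takes a familiar marker into diseased tissue. That inflates counts when unexpected lineages share the marker. In these cords, microglia and macrophages can carry NK1.1 and mimic an NK increase. Reports conflict, so anyone counting the host's cells should check their lineage.

But those cells would need a way into my gate. Host myeloid cells are CD45.2, so they are excluded before NK1.1 is considered. The donor cells were identified independently, and won't become microglia overnight.

Each recipient is therefore one replicate. I'll combine its two tubes, express recovery per million cells injected, and compare genotypes, reading the NK1.1+ donor count as NK cells.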